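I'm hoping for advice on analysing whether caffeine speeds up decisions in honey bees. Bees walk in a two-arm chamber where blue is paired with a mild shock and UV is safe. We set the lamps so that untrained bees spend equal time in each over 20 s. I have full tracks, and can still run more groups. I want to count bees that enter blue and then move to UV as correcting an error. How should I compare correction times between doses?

First find out how often bees make that move without training. UV tends to retain bees, so a time match dims it until roughly two thirds start in the other colour. Occupancy then shifts towards UV, which could pass for error correction.

Score first entries in your calibration tracks and plot the fraction in each arm every second. If blue leads and UV overtakes, your baseline already contains the pattern. Its size may vary between chambers, and retention is only the likely cause.

At every dose, including zero, add unshocked controls with identical light exposure, since exposure itself can lower preference. Calculate trained minus control values for first entry and for UV occupancy at each second. Compare those differences across doses, resampling whole bees for confidence intervals.

For future runs, choose the readout and window beforehand. Fit that readout against log intensity ratio, take its balance point and confirm it on fresh bees. One ratio is unlikely to balance both entry and time, so if you need both, try blue against green.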